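How could a method for finding nearby proteins overlook the nearest one? In BioID, an enzyme marks its surroundings with biotin, yet even the protein fused to it can stay faint, possibly because it offers few reachable lysines. Being close isn't enough, since a protein must also be markable.

Any method with a second entrance requirement like that will undercount. Keep this in mind as we design an experiment.

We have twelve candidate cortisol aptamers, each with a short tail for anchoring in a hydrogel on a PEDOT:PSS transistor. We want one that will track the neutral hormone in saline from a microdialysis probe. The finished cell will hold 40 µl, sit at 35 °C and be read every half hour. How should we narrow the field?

Ask what a candidate must do to get noticed. Binding is our equivalent of closeness, and the equivalent of being markable is probably changing the thickness of the DNA layer. An aptamer that waits in its binding shape would be our faint band, and we'd cross it off unfairly.

But here the silence can come and go. As temperature changes, the same aptamer can lower the output, bind without a trace, or raise the output. This is known for very few sequences, so you can't borrow someone else's window.

Test all twelve at 18, 21, 25, 30, 35 and 37 °C in the working saline. Settle the baseline, then step up the cortisol every 15 minutes, with triplicates and a nonbinding strand. Count dependable dose responses in both directions. Pick a sequence whose silent window, if it has one, lies well away from 35 °C, and take its sign and calibration from 35 °C alone.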